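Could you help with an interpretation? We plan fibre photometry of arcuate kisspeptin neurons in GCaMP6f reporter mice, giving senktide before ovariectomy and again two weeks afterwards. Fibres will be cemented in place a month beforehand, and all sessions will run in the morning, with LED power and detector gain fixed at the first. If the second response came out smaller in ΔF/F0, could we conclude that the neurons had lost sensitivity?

Fibre placement is the usual worry, but each mouse is compared with itself through the same fixed implant. I would look instead at your choosing the recording range before the animal's physiology changes. A sensor reports the resting condition of cells as well as their responses, so a treatment can lift the whole trace towards the detector's limit without adding any sensor.

If ovariectomy did that here, the second peak could be cut short and then divided by a larger F0. Both would make an unchanged or stronger response look like lost sensitivity.

In slices, these neurons can be several times brighter at rest after gonadectomy, with apparently similar indicator protein, and settings suited to intact tissue can saturate during stimulation. Whether that holds through a fibre in a living mouse is only a suspicion, so test it. Before fixing your settings, take a few pilot mice through both states with your highest senktide dose. Compare raw fluorescence between events at one nonsaturating setting, and check the peaks against the detector's limit. If no single power suits both states, keep the gain constant, adjust the light and measure what is delivered. Then report power-corrected F0 and ΔF alongside their ratio.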